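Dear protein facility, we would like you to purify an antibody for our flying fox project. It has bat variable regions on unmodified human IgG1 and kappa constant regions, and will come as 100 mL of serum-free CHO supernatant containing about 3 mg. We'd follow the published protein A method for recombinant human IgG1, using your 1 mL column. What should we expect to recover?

Overloading is the common worry, but 3 mg is well within that column's capacity.

Borrowing a published method for a bat project does raise the question of whether the evidence describes a mixture or the molecule in hand. Overall behaviour can hide a component's own preferences. Flying fox serum IgG favours protein G, for example, yet recombinant black flying fox IgG1 also purifies on protein A, perhaps because serum contains other subclasses.

That mistake requires a leap from mixed antibodies to a single one, and you make none. Resin choice follows the construct's own subclass and Fc contact residues, and yours are those of human IgG1, exactly as in the method. Expect most of the antibody in the eluate. We will load it on protein A, wash at neutral pH, elute at pH 3.0, neutralise and return it in PBS.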